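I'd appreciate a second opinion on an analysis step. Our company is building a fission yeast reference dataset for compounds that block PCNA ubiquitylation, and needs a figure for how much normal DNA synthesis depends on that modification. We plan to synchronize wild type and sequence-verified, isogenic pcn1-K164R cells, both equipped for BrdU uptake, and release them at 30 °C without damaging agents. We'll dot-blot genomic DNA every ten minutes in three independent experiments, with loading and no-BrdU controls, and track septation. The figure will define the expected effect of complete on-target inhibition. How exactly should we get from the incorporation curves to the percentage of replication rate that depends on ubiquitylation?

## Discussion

The arithmetic seems manageable. I would subtract the no-BrdU background, correct for loading, scale each curve to its own first-round plateau and take the reciprocal of the time from 25 to 75 percent incorporation as its rate. That removes simple differences in labeling efficiency and entry time, while septation helps reveal unequal synchrony. Ten-minute sampling is coarse for such a short S phase, so the estimate will be imprecise.

But would a slower mutant curve measure loss of ubiquitylation? K164R removes the acceptor lysine, which can also take SUMO, and it changes the clamp itself. Any effect of the substitution on PCNA function would slow incorporation just as missing ubiquitin might. Sequence verification and isogenic backgrounds exclude other mutations but cannot separate these explanations. Omitting damage does not make the comparison empty, because fission yeast ubiquitylates PCNA during normal S phase.

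The distinction matters because an inhibitor leaves the lysine intact. If the substitution has a cost of its own, a perfect compound would appear only partly effective against this benchmark. I cannot say how large that cost is, but I am confident these two strains cannot reveal it. Deleting rhp18, the Rad18 ligase, removes the modification while preserving PCNA, and the double mutant shows what K164R does when that ubiquitylation is already gone.

So I would add those two strains before reporting a percentage, confirming loss of ubiquitylated PCNA in the deletion by western blot. For each experiment, calculate 100 times one minus the ratio of the deletion's rate to the wild-type rate, then report the mean and interval across experiments. If all three mutants agree, that is a defensible benchmark for bulk synthesis. Extra slowing from K164R in the deletion background should be excluded, while extra slowing from the deletion in K164R would indicate other ligase functions inflating the estimate. The present comparison supports only a percentage labeled as the effect of K164R.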